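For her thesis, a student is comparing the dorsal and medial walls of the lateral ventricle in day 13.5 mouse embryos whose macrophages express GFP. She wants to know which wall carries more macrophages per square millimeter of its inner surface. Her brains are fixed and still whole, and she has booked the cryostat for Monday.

Question 1: Why would Monday's sections mislead her?

Answer: Surface macrophages lack surrounding tissue and detach even from slide-mounted sections, lowering counts and appearing to float.

Question 2: What should she do instead?

Answer: She should embed unopened brains in agarose and cut 500 µm vibratome slices. Crucially, she must re-embed each slice in agarose before immunostaining, because slicing uncovers the cells.

Question 3: How can she tell that it worked?

Answer: Since supporting evidence is sparse, she should confirm that GFP cells occupy the same positions before and after staining.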